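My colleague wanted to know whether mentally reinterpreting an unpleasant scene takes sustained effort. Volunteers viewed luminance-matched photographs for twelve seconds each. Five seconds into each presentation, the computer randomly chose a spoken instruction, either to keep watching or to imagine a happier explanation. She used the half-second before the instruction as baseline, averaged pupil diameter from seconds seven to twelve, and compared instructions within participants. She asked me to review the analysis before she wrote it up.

Leaving out the beginning of a presentation causes trouble when the conditions are different kinds of image. Even at equal luminance, movies, photographs and motion illusions can drive the pupil apart within about half a second, and a late average may miss a constriction that has already recovered. Such comparisons call for scoring the whole presentation and measuring the early slope.

Here, the instruction was chosen at random five seconds after the photograph appeared. Whatever the pupil did at picture onset, it could not have depended on a condition that had yet to be assigned. Her question also concerns effort that is maintained. The late window is appropriate, and she should finish as planned.

1. Remove blinks and tracking losses by the same rule for both instructions, interpolating short gaps and rejecting trials with long ones. Report how many trials remain in each condition.
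2. Keep the baseline at 4.5 to 5 seconds. It captures pupil size with the photograph already present and the instruction still unknown.
3. Score each trial as mean diameter from seven to twelve seconds minus that baseline. This allows time to hear the instruction and begin following it.
4. Average the scores for each person and instruction, then subtract watching from reinterpreting. Run a paired t-test and give the mean difference in millimetres with its confidence interval.
5. Check that gaze was similar under both instructions, since looking toward a darker part of a photograph can enlarge the pupil.
6. Inspect absolute diameters at the plateau. Pupils near 8 mm have little room to widen, which could conceal extra effort.
7. Plot the complete traces with the instruction and scoring window marked, so readers can see whether any difference persists.

I see no reason to change her window. Adding the opening seconds would only mix in data recorded before the manipulation existed.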